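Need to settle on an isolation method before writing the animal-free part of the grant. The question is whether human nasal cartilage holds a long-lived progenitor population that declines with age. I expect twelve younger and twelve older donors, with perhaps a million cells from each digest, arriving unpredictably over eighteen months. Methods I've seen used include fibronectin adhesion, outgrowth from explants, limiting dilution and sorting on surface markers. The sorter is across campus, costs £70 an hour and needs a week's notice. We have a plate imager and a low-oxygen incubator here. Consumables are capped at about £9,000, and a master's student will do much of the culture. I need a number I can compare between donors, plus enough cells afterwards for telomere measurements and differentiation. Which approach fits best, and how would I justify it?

I'd use limiting dilution of the fresh, unselected digest, followed by extended culture of a few clones. It gives you a frequency per viable cell, needs no booking, and uses your imager. Fibronectin can capture about half of a fresh septal digest, so attachment isn't a progenitor count, and it could confuse ageing with altered adhesion. Capture varies between labs, so check it on a pilot digest before using this in your justification. Explants give no denominator, and sorting lacks a validated marker.

Start with one 96-well plate each at 1, 3 and 10 cells per well, adjusting after two pilot donors. Culture in 5% oxygen, image the next day to identify single founders, and score colonies above 32 cells at day 14, blind to age. Estimate frequency with the free ELDA tool, then compare ages using donors as the replicates.

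Ordinary chondrocytes also form colonies, so longevity needs its own test. Follow about six randomly chosen clones per donor to a preset threshold, such as 30 population doublings. Harvest for qPCR telomere measurements and differentiation at matched doublings, around 21 to 22. If the student is overloaded, freeze clones early and expand them in batches.

The assay uses under 2,000 cells, so save day-zero DNA and cryopreserve the rest. Your budget allows £375 per donor, making clone expansion the cost to watch. Reserve one lot of serum, or human platelet lysate if reagents must be animal-free, and state that twelve per group will detect only large differences.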